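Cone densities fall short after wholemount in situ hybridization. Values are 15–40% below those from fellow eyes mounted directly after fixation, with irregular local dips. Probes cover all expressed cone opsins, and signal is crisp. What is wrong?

You are most likely losing cones during processing. Proteinase K, hot hybridization and repeated washes can weaken the exposed photoreceptor layer, so patches detach while the surviving cells stain beautifully. That fits irregular dips better than a uniform change in tissue size. Patchy loss can also shift apparent peaks, so take densities and topography from the directly mounted eyes, and use the hybridized ones to establish which cone type expresses each opsin.

The quickest check is to examine a dip with DIC and a nuclear stain, focusing from the inner segments down through the cone nuclei, and compare it with the same region of the fellow eye.

- Gaps in an otherwise normally spaced mosaic mean physical loss. Try half and a quarter of your proteinase K exposure, then postfix for 20 minutes in 4% PFA. Keep each retina in one vial or mesh insert and exchange solutions gently. Peeling off pigment epithelium also removes cones, so dark-adapt beforehand and bleach stubborn pigment with peroxide.
- Intact but unlabelled cones mean uneven probe access or local RNA loss, which crisp signal elsewhere does not exclude. Remove adherent material, prevent folding and use enough solution to keep the tissue freely submerged. Reducing digestion could make this worse, so look first.
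- A complete mosaic with wider spacing means expansion or flattening. This would need about 18–67% more area to explain your whole deficit, and dehydration usually shrinks tissue, so it is more likely a minor contributor. Photograph retinas before and after processing, correct for area, and mount both eyes with spacers.

Make sure that both methods count double cones the same way, because two touching labelled members are easily scored as one.

On the next run, image mapped fields in a fixed retina before hybridization and revisit them afterwards. Carry spare pieces alongside, removing one after digestion, one after hybridization and one after the washes, to locate the damaging step.

If an opsin labels virtually every cone of a recognizable type in intact areas across the retina, use that type's density in the directly mounted eye. For one positive member per double cone, that is the density of pairs. If it occupies only a subset of identical-looking cones, score its proportion in intact areas and map the label directly in several animals, treating those densities as probable underestimates. Avoid a single correction factor, since loss may differ among regions and cone types.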